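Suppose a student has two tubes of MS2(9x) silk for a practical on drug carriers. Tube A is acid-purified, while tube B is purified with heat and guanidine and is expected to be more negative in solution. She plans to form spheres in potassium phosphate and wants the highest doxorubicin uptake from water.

1. Why is B's charge a poor guide?

The order reverses on assembly. Expect A's spheres to be about twice as negative and to load around 1.7 times as much, subject to confirming her batch.

2. What should she check in A?

She should test for nucleic acid by dye or A260/A280, because that route lacks DNase and leftovers would also bind doxorubicin.

3. How should she proceed?

She should start with A and judge its spheres by the drug they remove from solution overnight, divided by their mass.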